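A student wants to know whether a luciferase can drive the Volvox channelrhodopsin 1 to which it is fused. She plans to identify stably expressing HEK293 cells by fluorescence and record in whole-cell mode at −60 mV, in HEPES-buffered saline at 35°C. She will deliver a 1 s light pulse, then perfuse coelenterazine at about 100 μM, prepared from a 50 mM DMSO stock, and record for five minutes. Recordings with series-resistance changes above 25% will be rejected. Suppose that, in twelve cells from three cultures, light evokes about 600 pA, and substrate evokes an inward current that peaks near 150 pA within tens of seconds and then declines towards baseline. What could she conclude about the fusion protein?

Let's start with what this kind of recording relies on, which is a small cell that clamps well, has little background current and carries a working channel. HEK293 cells suit it, and the 600 pA light response shows that the fusion reaches the membrane with enough retinal to function. With a series resistance of roughly 10 MΩ, we would lose about 6 mV during the light response and 1.5 mV during the substrate response. That shifts their ratio slightly, but cannot create the second current.

Next, we are replacing a clean light stimulus with a hydrophobic chemical, so could the addition itself produce current? Diluting 50 mM to 100 μM gives 0.2% DMSO, which is unlikely to evoke 150 pA in these cells. Coelenterazine is not an established activator of their native channels, and its spontaneous glow is far too faint to drive the opsin. A failing seal would usually give an erratic or growing leak, whereas we have a response that rises and recovers across twelve cells. Applying substrate to cells expressing the channel alone would test this directly, and we would expect little response.

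We also have to consider that channelrhodopsin is usually tested with brief, steady light, while this source builds up as substrate arrives and can then fade. Coelenterazine oxidizes in warm saline, so it should be diluted fresh, but it would not disappear within tens of seconds. Luciferase inactivation, channel desensitization and any washout can all contribute to the decline. These affect the size and duration of the response without undermining its origin.

She can reasonably conclude that the fusion contains a functional channel and that its luciferase, given substrate, drives that channel to about 25% of the current evoked by her light pulse. That figure is specific to her illumination and substrate conditions, and it does not tell us the fraction of photons captured or whether excitation passes by direct energy transfer or by emission and absorption.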